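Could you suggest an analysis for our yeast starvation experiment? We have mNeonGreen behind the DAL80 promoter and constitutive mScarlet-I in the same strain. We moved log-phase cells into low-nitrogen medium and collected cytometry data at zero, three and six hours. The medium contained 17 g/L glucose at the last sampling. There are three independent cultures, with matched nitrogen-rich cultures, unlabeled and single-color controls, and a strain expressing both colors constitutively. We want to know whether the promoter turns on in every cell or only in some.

A green-to-red ratio tracks relative expression as long as each protein's brightness per molecule is comparable across cells. For your pair, that fails when glucose is removed or exhausted. Some yeast cells then acidify strongly and lose mNeonGreen fluorescence while keeping mScarlet-I, creating a false low population. In that setting, you would use mScarlet-I as the reporter and divide by forward scatter.

Your cultures still had 17 g/L glucose at the end, and nitrogen limitation alone is not expected to produce that split over six hours. Keep your strain and use the usual ratio.

1. Remove debris, doublets and budding cells, applying consistent gates across samples. Check that neither fluorescence channel is saturated.
2. Subtract background using the unlabeled cells, and correct spillover using the single-color controls.
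3. For each cell with red clearly above background, divide corrected green by corrected red. This accounts for much of the variation in size and general expression capacity. Record how many cells you exclude.
4. Process the doubly constitutive strain in the same way. Its distribution shows how much spread to expect without regulated induction.
5. Plot the log ratios for each culture and time. Use a display that accommodates zero and negative values wherever green is near background. Set an induction threshold from the matched nitrogen-rich sample, for example at its 99th percentile.
6. Report the median ratio, the spread and the fraction above threshold, treating the three cultures as your replicates.

If a single peak moves upward, the population is responding together. If one peak remains at baseline while another rises reproducibly, only some cells have induced the reporter by that time. Compare the three-hour and six-hour samples to see whether the remaining cells are simply slower. You can do all of this with the files you already have.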